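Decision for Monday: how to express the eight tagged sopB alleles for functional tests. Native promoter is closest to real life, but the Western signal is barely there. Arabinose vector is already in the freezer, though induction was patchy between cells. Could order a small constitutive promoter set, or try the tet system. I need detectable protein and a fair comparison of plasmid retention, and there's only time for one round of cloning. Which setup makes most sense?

I'd express the whole sopAB operon, with each tagged allele, from a lac promoter on a pSC101 vector, and follow a separate mini-F carrying sopC but no sopAB. When the genes sit beside sopC, substantially weakened alleles can look almost wild type, even with a constitutive promoter. Separating them spreads out the loss rates, though why is unsettled. Use a host lacking Lac repressor, in minimal glycerol medium, which should also give you more protein to detect. Keep the two genes together, because retention depends on their balance and excess SopB can itself destabilise a sopC plasmid.

Since you're cloning anyway, switch to 3×FLAG if you currently have a single epitope. Put it on the C terminus with a short flexible linker, because the N terminus interacts with SopA. Use a mini-F without ccdAB, and build tagged wild type, untagged wild type and an in-frame sopB deletion alongside, making eleven supply constructs. Those controls show whether the tag is harmless and how much loss a null gives. Run them first to confirm that wild type fully stabilises the mini-F. This setup ranks alleles but doesn't give natural loss rates, so put the same fragments into the native sopABC locus in parallel if you can.

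Before Monday, try improving the blot with your existing strain. Grow it under selection, lyse directly in sample buffer and load about 0.2 to 0.3 OD units per lane. Incubate the primary overnight at 4 °C and use a high-sensitivity ECL substrate, with an untagged lane to identify background. A barely visible band has a good chance of becoming usable that way.

Tet is my second choice for driving the operon because it induces more evenly than arabinose. Titrate anhydrotetracycline over roughly 0 to 50 ng/ml, and use a dose at which wild type fully complements and is detectable, even if that exceeds native levels. The constitutive set would suit a project with time to pick a promoter first. I'd skip arabinose, since poorly induced cells will lose the plasmid whichever allele they carry.

For the comparison itself, follow three independent cultures per construct at 0, 10, 20, 40 and 60 generations, selecting only for the supply vector. Take the Western samples at generation zero and normalise to total protein to check that levels match across alleles. In later samples, an unstable native-locus construct will look poorly expressed simply because fewer cells carry it.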